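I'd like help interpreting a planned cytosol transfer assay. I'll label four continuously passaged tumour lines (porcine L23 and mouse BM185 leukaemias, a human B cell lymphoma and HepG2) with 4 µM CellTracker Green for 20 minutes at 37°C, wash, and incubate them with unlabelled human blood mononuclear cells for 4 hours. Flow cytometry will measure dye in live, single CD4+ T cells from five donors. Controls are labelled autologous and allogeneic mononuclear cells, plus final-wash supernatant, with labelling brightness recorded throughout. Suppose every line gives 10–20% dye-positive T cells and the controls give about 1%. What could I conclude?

You could conclude that all four tumour lines pass dye-labelled material to human CD4+ T cells within four hours, far more readily than normal blood mononuclear cells do at comparable labelling brightness. Because CellTracker Green labels intracellular thiols, this supports cytosol transfer, although it doesn't identify the route.

The wash control argues against leftover free dye, singlet gating largely excludes attached tumour cells, and the allogeneic control shows that meeting another person's cells is insufficient. A difference of 10–20% against 1% across five donors would be convincing.

Could this reflect viral immortalisation, given that these are established lines? That would require viruses to produce the same behaviour in all four, across three species and both blood and liver origins. An individual lymphoid line may well carry viral sequences, but HepG2 came directly from a liver tumour without viral immortalisation, and it gives the same result. That explanation therefore doesn't fit your panel. You can reasonably report the transfer as a property shared by these diverse tumour lines.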